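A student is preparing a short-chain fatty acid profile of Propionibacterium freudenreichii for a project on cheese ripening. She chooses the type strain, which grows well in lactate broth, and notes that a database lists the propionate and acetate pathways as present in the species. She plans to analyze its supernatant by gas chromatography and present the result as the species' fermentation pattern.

A secretion profile belongs to the strain that was grown, and individual strains can lose functions that their relatives retain.

**Does type status make her strain representative?**

No. A type strain anchors a name and need not have typical metabolism. For instance, the Gardnerella vaginalis type strain ATCC 14018 has a stop codon partway through its pyruvate formate-lyase gene. Its profile lacks the formate that UPII 315-A secretes and another anaerobe can consume.

**Do the database entry and healthy growth settle the matter?**

Neither is sufficient. The entry may derive from a different isolate, and a disrupted gene can still be recognized by homology. Cells can also grow well while lacking one fermentation product.

**What should she do before committing to a strain?**

She should list the enzymes for both acids, compare their genes across the species, and check her candidate for premature stops, frameshifts and truncations. She should then measure secretion in three anaerobic cultures, subtracting uninoculated broth. If the type strain passes, she can keep it. Otherwise she needs a verified producer. Claims about species-wide yields require several strains.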